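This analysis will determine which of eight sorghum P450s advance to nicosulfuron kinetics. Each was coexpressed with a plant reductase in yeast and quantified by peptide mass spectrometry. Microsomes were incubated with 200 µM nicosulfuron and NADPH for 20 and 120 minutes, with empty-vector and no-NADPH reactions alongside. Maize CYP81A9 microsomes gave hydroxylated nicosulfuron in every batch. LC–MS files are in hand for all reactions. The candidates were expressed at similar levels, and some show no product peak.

The microsomal results will be read directly. A blank needs follow-up in another format when the assay has not been shown to detect oxidation of that substrate, as with pinoxaden in microsomes supported only by a bentazon control. Here, CYP81A9 converted the same herbicide in the same format in every batch. The assay is therefore validated, and no whole-cell feeding is planned.

We will extract positive-mode traces at m/z 411 for nicosulfuron and 427 for its hydroxylated product. A candidate will score positive if its product depends on NADPH, exceeds the empty-vector background, and has the expected accurate mass and fragmentation.

Candidates that meet these criteria at neither time point will be reported as having no detectable nicosulfuron hydroxylation under these conditions, and will not advance. Their expression levels will be listed with the results.

Positive candidates will proceed to rate measurements once time and protein have been varied with CYP81A9 to establish the linear range. Turnover will be calculated as pmol product per minute per pmol P450, noting that peptide quantification also counts inactive protein.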